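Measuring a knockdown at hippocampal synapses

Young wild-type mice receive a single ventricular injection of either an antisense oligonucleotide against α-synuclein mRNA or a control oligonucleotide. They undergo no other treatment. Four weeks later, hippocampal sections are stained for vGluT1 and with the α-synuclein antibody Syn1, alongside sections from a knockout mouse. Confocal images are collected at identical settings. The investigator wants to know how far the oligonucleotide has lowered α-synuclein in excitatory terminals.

Most people would begin by comparing Syn1 intensity within terminals between the two groups, and here that is the right analysis.

It would need more support in tissue where α-synuclein is aggregating, as it does after fibril seeding. Syn1 recognizes residues 91–99, at the edge of the fibril core, and a hidden epitope can resemble missing protein. Apparent depletion in such tissue should be confirmed with an antibody to the distant C-terminus. These animals, however, are young wild-type mice given only an oligonucleotide. Nothing is driving aggregation, so the existing images are sufficient.

1. Inspect the knockout sections to confirm that Syn1 gives little signal in the absence of its target. Check that the control images are not saturated.
2. Segment terminals using only the vGluT1 channel. Selecting them by α-synuclein signal would discard those with the strongest knockdown.
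3. Count terminals per unit area in both groups, so that a change in terminal number is not overlooked.
4. Measure Syn1 intensity within each terminal and subtract background.
5. Set a positivity threshold from the knockout sections and apply it unchanged to both groups.
6. Calculate one mean intensity and one positive fraction for each mouse. Use animals as the replicates in statistical comparisons.
7. Calculate percent intensity loss as 100 × (1 − knockdown mean / control mean).
8. Repeat the positive count at somewhat higher and lower thresholds to see how much it depends on the cutoff.

Present intensity loss as the main result, with positive fraction and terminal density beside it. A terminal that falls below the threshold may still contain some protein, so the count is best described as the fraction with detectable staining. A fall in Syn1 intensity in this experiment can be read as a reduction in terminal α-synuclein.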